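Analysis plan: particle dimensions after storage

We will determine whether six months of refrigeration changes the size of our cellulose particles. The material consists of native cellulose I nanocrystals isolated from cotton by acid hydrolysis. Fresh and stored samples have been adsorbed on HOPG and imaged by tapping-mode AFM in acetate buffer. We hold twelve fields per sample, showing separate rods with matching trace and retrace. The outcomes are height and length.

We will analyse the existing HOPG images. Graphite becomes a problem with enzymatically made sheets of short, p-nitrophenyl-labelled cellulose II chains, which look soft and round on it despite a credible height and should be imaged on mica. Our particles are native cotton nanocrystals, for which graphite is a suitable support, so no remounting is needed.

We will level each image, select rods that do not overlap, and measure height above the background and length along the axis. We will then compare the fresh and stored distributions, summarising by field.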